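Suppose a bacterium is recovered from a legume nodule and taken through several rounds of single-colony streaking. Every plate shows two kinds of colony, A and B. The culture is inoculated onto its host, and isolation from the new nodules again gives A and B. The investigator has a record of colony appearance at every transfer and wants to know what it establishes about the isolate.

Begin with what founds a colony, which is any particle containing viable cells. If that particle is one cell of a switching strain, replating gives A and B. If it is a clump of two organisms that reassociate as they grow, replating also gives A and B. Nodules can house both partners, even when one cannot nodulate. Both explanations thus predict persistence, so persistence cannot decide between them.

Their predictions diverge once the founders are single cells. A mixture then yields true-breeding, genetically distinct lines, while a dimorphic strain yields genetically matched forms that may regenerate each other.

It follows that we must disperse first. Vortex one colony at maximum speed for five minutes in buffer containing sodium deoxycholate. Killing a partner would imitate separation, so choose a concentration sparing both from a dilute series with a detergent-free control. Dilution-plate, wait at least a week, then subculture and fingerprint several colonies per type.

Clumping is an inferred mechanism, and how often mixtures explain such cultures is unknown, so let the descendants decide.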